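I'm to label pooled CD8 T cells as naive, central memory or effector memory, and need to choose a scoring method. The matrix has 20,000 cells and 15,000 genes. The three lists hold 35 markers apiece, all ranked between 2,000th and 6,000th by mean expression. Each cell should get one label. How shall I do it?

I'll be picking the largest of three similar numbers, so anything that lifts one for an unrelated reason could choose the label for me. In score_genes, that can be expression level. Its highest control bin covers an enormous range, markers there get ill-matched controls, and each list ends up with an offset. Related states can then collapse into one label even when the lists share nothing, which is the case for expression-matched controls.

But that needs markers in the wide bin. With 15,000 genes in 25 bins, it holds about the top 600. My most abundant marker is around 2,000th at best, down where bins are narrow and controls already resemble their markers. The mismatch has no source here.

I'll run ordinary score_genes on the pooled, log-normalized cells, keep all three lists intact, and give each cell its highest-scoring label.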